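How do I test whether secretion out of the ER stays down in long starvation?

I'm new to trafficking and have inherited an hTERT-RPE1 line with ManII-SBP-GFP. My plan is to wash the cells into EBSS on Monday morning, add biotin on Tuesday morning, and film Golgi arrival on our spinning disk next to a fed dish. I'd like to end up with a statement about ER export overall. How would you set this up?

Add two assays that don't use biotin. By Tuesday your reporter will still be delayed, but SLF-released ss-DsRed and endogenous ERGIC-53 will be back near fed rates, so RUSH alone would miss the recovery. Other RUSH cargoes share its release step and can't rule out a trigger effect.

In fed and starved dishes, time ss-DsRed reaching the Golgi after 50 µM SLF, and follow SNAP-tagged ERGIC-53 accumulating at new peripheral sites. Say export is down overall only if all three slow. If just yours does, call the delay cargo- or assay-specific.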